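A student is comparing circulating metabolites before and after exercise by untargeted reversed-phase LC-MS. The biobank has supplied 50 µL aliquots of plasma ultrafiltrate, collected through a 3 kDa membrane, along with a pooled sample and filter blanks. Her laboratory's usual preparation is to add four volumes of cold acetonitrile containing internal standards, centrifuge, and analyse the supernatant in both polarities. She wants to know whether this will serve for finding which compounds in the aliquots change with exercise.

Question 1. When does adding acetonitrile directly to a blood-derived sample risk losing signal?

The risk arises in whole serum or plasma, where albumin and other carriers hold hydrophobic metabolites. These compounds are thought to follow the precipitated protein into the pellet, although this has not been proved. For such samples, adding formic acid to 1% by volume before the solvent tends to raise signal in both polarities and improve reproducibility, mainly in positive mode. Lower doses fall short, and acid added after extraction does not help.

Question 2. Does that concern apply to these aliquots?

It does not, because they have passed through a 3 kDa membrane. Albumin, at about 66 kDa, stayed behind with the other carrier proteins and whatever was bound to them. The filtrate therefore has essentially no carrier protein from which acid could release anything. Pretreatment would add a handling step and could harm acid-labile compounds. Her usual preparation is appropriate.

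Question 3. How should she carry out the work and read the results?

She should follow the routine procedure.

1. Thaw the aliquots on ice and mix them.
2. Add 200 µL of cold acetonitrile containing the internal standards to each 50 µL aliquot, and vortex for 30 seconds.
3. Chill for 30 minutes, then centrifuge at 16,000 × g for 15 minutes at 4 °C. Little or no pellet is expected.
4. Transfer the supernatants to vials, preparing the filter blanks and at least five pool replicates identically.
5. Inject in randomised order in both polarities, with pooled controls spaced through the run.
6. Calculate each feature's coefficient of variation in the pool as 100 × standard deviation / mean. Set aside features above 30% and those prominent in the blanks.

She can then compare each person's paired samples, correcting for multiple testing. Her conclusions will describe the unbound, filterable metabolites, which is what these samples contain.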